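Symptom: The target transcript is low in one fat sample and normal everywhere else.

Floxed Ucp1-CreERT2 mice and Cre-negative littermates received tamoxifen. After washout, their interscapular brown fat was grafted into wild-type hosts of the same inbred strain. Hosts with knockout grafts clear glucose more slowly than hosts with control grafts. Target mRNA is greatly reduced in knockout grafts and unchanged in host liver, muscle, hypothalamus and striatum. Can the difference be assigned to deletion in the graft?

The animals being phenotyped are wild-type hosts, so only the transplanted cells carry Cre and the floxed gene. The straightforward reading is right: the deletion is confined to graft-derived tissue.

A normal organ panel is less conclusive when the whole mouse carries both alleles. Ucp1-CreERT2 can recombine in a small fraction of choroid plexus cells even though hypothalamic and striatal mRNA look normal. The evidence is sparse and concerns reporter labeling only, but in such mice you would name that site and survey a fluorescent reporter cross before picking tissues for PCR. Here, the donor's choroid plexus was never transferred, and the host's has neither a recombinase nor a floxed allele. A body-wide survey would not change the interpretation.

Complete the ordinary checks.

1. Confirm donor and host genotypes against the surgical records, so that every graft is assigned to the correct group.
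2. Verify that both donor groups had the same tamoxifen schedule and washout, and that hosts were matched for age, sex and housing temperature.
3. Trim host tissue from each recovered graft before extracting RNA. Some target transcript will remain, because vessels and stromal cells retain the gene.
4. Run qPCR with an assay in the deleted exon, stable reference genes and controls lacking reverse transcriptase. Subtract reference Ct from target Ct, then subtract the control graft mean to obtain ΔΔCt. With efficiencies near 100%, relative expression is 2^(−ΔΔCt).
5. Compare graft mass and histology. Poorer survival of knockout tissue would change the explanation of how the graft affects glucose handling.
6. Compare glucose curves between groups, accounting for any hosts that shared a donor.

If these checks are satisfactory, report that recipients of knockout brown fat cleared glucose more slowly than recipients of control brown fat. No choroid plexus qualification is needed.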